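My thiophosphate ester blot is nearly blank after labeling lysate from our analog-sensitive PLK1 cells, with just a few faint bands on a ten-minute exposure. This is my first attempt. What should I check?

My first suspect is the alkylation, because the antibody only recognizes thiophosphate after it has reacted with PNBM. Make a fresh 50 mM stock in DMSO, stop the labeling with EDTA in excess of magnesium, and add PNBM to 2.5 mM for one to two hours at room temperature. Keep DTT at or below about 0.5 mM and add sample buffer afterward, since thiols consume PNBM.

If you already did that, check these in order:

- There may be too little active PLK1. Asynchronous cells have little, so use a mitotic shake-off after about 16 hours in 100 ng/mL nocodazole. Lyse fresh with phosphatase inhibitors, omit PP1 analog inhibitors, and blot for PLK1 and phospho-T210.
- The reaction conditions may be off. Start with 50 to 100 µg of lysate at pH 7.5, 10 mM MgCl2 and 100 to 250 µM fresh bulky ATPγS for 30 minutes at 30 °C. Watch for EDTA in the lysis buffer, and keep competing ATP at or below about 100 µM.
- The analog may fit poorly. Compare the N6-benzyl, phenethyl and furfuryl versions, since preferences vary between kinases.
- Detection may be weak. Try the primary at 1:5,000 overnight with fresh secondary and ECL.

One gel should separate these. Run mitotic AS and parental lysates with the analog, an AS reaction with 10 µM 3-MB-PP1, and lysate given 1 mM ordinary ATPγS, with and without PNBM. Many kinases use ordinary ATPγS, so it should give a strong PNBM-dependent smear. If it doesn't, check alkylation, detection and magnesium. If it does, focus on PLK1 and the analog. Your faint bands only count if they depend on the AS allele and fade with inhibitor.

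Should labeling stay weak, immunoprecipitate the kinase and test it on casein. Analog-sensitive PLK1 has reduced activity, so you may need to supplement the lysate with recombinant AS enzyme.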